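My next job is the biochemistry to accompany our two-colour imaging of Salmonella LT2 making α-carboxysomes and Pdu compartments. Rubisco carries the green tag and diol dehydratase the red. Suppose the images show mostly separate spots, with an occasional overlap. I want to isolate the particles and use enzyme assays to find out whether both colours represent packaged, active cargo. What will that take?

The usual move would be to purify compartments once and assay everything in that tube, but here that would make one colour look like an artefact. From these cells, a carboxysome purification gives active Rubisco with no detectable dehydratase, while a Pdu purification gives active dehydratase with no detectable Rubisco. Checking particle size or blotting for carboxysome shell proteins wouldn't alert me, since the sizes are similar and those proteins turn up in both.

So I'll image a sample of the culture and divide the rest before lysis. One share gets the standard carboxysome protocol and the other the standard Pdu protocol, exactly as written. Each product then gets both assays at matched protein. Red spots with no dehydratase activity in the carboxysome fraction would be no grounds for calling the red enzyme unencapsulated.

The overlapping spots might be particles holding both enzymes. Neither procedure detectably recovers such particles, so I won't use the assays to dismiss them. The figure will show both preparations, with both activities, beside the images.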